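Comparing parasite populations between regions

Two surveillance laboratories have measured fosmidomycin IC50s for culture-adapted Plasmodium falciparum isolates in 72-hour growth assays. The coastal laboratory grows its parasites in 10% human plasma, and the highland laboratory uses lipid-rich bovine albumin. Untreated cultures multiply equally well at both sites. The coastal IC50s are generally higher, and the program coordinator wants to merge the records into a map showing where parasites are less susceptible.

Most analysts would first apply one cutoff to both datasets, since fosmidomycin barely binds plasma proteins. That risks mapping the media. When isoprenoid synthesis is blocked, parasites salvage external prenols for protein prenylation, a contribution that untreated growth cannot reveal. Even 10% plasma supplies enough lipid, probably geranylgeraniol, that removing it lowers the IC50 roughly threefold.

Before mapping, retest isolates from both regions in one medium lot. To measure plasma's contribution, split each donor's plasma and delipidate half. Dialyze out the solvent, then supplement that medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Assay a reference line in both portions together, centering the delipidated series on one third of the whole-plasma IC50, with twofold steps spanning sixteenfold each way. Take the geometric mean of the donors' IC50(whole)/IC50(delipidated) ratios.

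Do not simply divide the coastal values by three. That estimate rests on limited evidence and does not convert plasma results to albumin results. Lipid-rich albumin contains geranylgeraniol, and even delipidated plasma cultures permit some salvage.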